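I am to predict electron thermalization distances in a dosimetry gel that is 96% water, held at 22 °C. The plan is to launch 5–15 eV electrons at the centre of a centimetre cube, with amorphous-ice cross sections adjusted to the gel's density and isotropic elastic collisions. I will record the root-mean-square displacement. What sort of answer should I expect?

Escape through the surface is the obvious worry, but nanometre tracks cannot leave the middle of a centimetre cube.

What gives me pause is that a frozen sample is supplying the behaviour of a mostly liquid one. Adjusting for density corrects the number of scatterers, while assuming that each acts as it appeared to in the original experiment. Any failure of that assumption goes straight into the distance travelled.

For pure liquid water, ice elastic values can deflect too weakly below 20 eV, even as momentum-transfer values, and nobody knows why. Radiolysis suggests about 7–8 nm at 8–14 eV, whereas the calculation might give up to roughly four times that. I suspect a similar overshoot here, which I could wrongly attribute to the gel network. Still, results for water differ between labs, and I can't assume that they extend to gels.

I'll check with pure water first, running the ice model beside one built from liquid-derived elastic mean free paths and matching angular distributions. Each must face both the radiolysis figure and photoinjection distances below 2.5 eV, since a rescaled ice table can match one while missing the other. If the liquid model passes, I'll use it for the gel, stating that the polymer's contribution remains untested.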